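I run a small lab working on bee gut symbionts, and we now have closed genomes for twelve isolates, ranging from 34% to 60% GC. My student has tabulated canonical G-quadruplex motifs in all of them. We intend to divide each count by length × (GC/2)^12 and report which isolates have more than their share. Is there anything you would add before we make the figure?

I would replace the denominator. That formula can run severalfold too low in AT-rich genomes and too high in GC-rich ones. Even a genome-wide dinucleotide shuffle misses something important: motifs in low-GC bacteria often occupy guanine-rich neighborhoods spanning a kilobase or more. Those neighborhoods generate matches by chance, and averaging them away inflates enrichment.

Have your student split each genome into consecutive 1-kb blocks, shuffle inside each block with dinucleotides preserved, and join the blocks in order. Scan both strands of about 1,000 replicates with your original settings. Plot log2((observed + 0.5)/(replicate mean + 0.5)), and list raw counts and p = (1 + replicates matching or beating the observed count)/(1 + all replicates).

Show whole-genome and 200-bp shuffles beside it, remembering that the smallest blocks may swallow real signal, and make your calls from the 1-kb values. Expect the AT-rich isolates to shift most. For any isolate that still stands out, count duplicated motif sequences once and check again. Even then, the figure will describe predicted motifs, without establishing selection or folding.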